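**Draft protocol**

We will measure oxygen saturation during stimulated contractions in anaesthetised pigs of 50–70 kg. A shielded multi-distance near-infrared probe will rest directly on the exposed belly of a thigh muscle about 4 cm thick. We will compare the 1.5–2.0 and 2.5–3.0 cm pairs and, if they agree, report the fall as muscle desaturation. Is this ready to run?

**Comments**

One reading is being checked against another with an overlapping path. Such checks cannot detect a contaminant common to both, since it moves them together.

That requires some other tissue in the path. Through intact skin, a few millimetres of fat probably blunt both falls similarly, which is why athletes' readings need checking against fat thickness and total hemoglobin even when the pairs match.

Here the probe touches the muscle itself, which is thick enough to contain the sampled volume. There is no overlying fat to dilute either reading, so the protocol can run as drafted.

1. Seat the probe and record a baseline.
2. Stimulate, and calculate each pair's saturation as 100 × oxygenated/total hemoglobin.
3. Compare the pairs and report matching falls as muscle desaturation.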